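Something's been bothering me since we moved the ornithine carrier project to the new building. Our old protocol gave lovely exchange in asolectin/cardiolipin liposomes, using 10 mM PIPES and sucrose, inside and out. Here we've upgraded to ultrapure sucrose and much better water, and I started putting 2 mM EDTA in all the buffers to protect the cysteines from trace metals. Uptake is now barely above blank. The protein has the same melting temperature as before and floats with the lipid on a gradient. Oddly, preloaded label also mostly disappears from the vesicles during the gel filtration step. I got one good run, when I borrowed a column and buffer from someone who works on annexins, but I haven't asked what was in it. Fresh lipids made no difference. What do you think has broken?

My best bet is that your vesicles have become leaky because the cleaner reagents and EDTA removed trace divalent cations that were stabilising these very anionic membranes at low salt. Losing internal ornithine would abolish exchange even with healthy protein. Ask what was in the annexin buffer, as it may well have contained calcium, salt or both. Rescue by calcium would not mean that the carrier itself needs it.

- For cation depletion, omit EDTA and try about 1.5 mM magnesium chloride from reconstitution onwards, including the column and wash buffers. If you want a chelator, use EGTA, which leaves most magnesium free. Protect the cysteines with 1 mM DTT, unless you stop transport with a thiol reagent.
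- An osmotic mismatch could also release the contents, so check the new internal and column buffers, including the pH after adding EDTA.
- Your column could be retaining whole vesicles, whereas the borrowed one was already saturated with lipid. Running blank liposomes through first should cure that.

To separate these, preload protein-free liposomes containing a trace of fluorescent lipid. Compare your current buffer, no EDTA, magnesium, calcium and the borrowed buffer on your own column. Lipid emerging without label means leakage, while losing both implicates the column. If only proteoliposomes lose label, suspect efflux through the carrier and add pyridoxal phosphate during a test separation.

Should magnesium fail, try 20 to 50 mM NaCl on both sides, or replace some asolectin with egg PC.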